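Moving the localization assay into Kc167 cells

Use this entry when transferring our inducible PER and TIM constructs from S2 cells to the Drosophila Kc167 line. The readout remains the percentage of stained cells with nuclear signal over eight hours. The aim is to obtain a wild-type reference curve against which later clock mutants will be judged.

1. Run wild-type PER and TIM with and without co-transfected, constitutive full-length importin α1, balancing DNA with empty vector. Entry requires this importin, and even S2 sublines appear to differ in supply. A lone reference curve could record a shortage that later masks mutants. Do not assume Kc167 cells have enough.
2. Immunoblot untransfected cells for importin α1, because slow entry is only indirect evidence of low levels.
3. After about two days, induce at 37°C for 30 minutes. Fix hourly from zero to four hours, then at six and eight, since supplemented entry can start early.
4. Blind-score at least 100 cells per condition. Separate uniform from nuclear staining so that partial entry stays visible.
5. If importin gives earlier or fuller entry, include a fixed dose in mutant comparisons. Keep unsupplemented partners, since excess may hide subtle defects. Cells that already import efficiently may need none.
6. Label the curve as specific to this stock. Importin α1 does not appear to limit period in flies, so a culture lag counts as clock timing only after confirmation in pacemaker neurons.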